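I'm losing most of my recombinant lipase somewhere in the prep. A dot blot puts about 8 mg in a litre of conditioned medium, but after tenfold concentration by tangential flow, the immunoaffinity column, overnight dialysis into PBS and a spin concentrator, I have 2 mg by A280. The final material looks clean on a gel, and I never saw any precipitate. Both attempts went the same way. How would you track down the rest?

I'd suspect the immunoaffinity column first, but a mass balance will settle it. Run 100 mL with the column scaled to match, save every fraction and record volumes. Compare them by western and a lipase assay, such as p-nitrophenyl butyrate with a medium blank, and calculate totals at each step.

- Lipase in the flow-through suggests overloading, which would explain getting 2 mg twice. Reapply it to the regenerated column. If it binds, use more resin or several cycles. If not, the antibody misses that form, so try tag capture or ion exchange.
- The 8 mg may be an overestimate, since dot blots are sensitive to the medium and standard. Spike purified lipase into mock medium for your standard curve, and check your A280 extinction coefficient.
- If it binds but never emerges, boil a little resin in sample buffer and blot it. Try stronger elution, neutralising immediately.
- Lipases stick to membranes without visibly precipitating. For losses at tangential flow, check the permeate, use a cutoff no more than a third of the protein's mass and flush with two hold-up volumes.
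- For losses after elution, replace dialysis with a desalting column, use a regenerated cellulose concentrator and rinse its membrane.

If you still have the old column flow-through, test that today, as you may be able to recover the protein.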